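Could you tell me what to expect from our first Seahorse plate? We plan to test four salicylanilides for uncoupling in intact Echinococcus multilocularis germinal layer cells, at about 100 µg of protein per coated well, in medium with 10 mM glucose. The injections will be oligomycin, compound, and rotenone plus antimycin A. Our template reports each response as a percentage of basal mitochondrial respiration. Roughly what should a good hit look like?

Look at where the template gets its denominator. It never measures mitochondrial respiration directly, but takes it to be whatever the last injection removes. Any quantity defined by a blocker shrinks towards nothing if the blocker doesn't work, however active the process really is.

Mammalian cells typically fall to 20–30% of basal after that injection, but you should plan for yours staying near whatever rate they had just before it. The template could then divide by a number near zero, or a negative one if the compound has pushed the rate above basal. A good hit might score an enormous percentage in one well and a negative one in the next, and you could discard it as irreproducible.

Intact germinal layer cells can be unresponsive to rotenone plus antimycin A even though uncouplers raise their oxygen consumption, so what remains can't be labelled non-mitochondrial. Nobody knows why, and the observation is not widely replicated. Try the pair against vehicle first, with mammalian cells to prove the stocks. If your cells don't respond, remove the injection and the correction.

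After 1.5 µM oligomycin, give compound, FCCP or matched DMSO to separate wells, and calculate (after − before)/before across that injection. A good hit should rise more than DMSO and also dim the membrane potential dye TMRE in separately treated cells.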